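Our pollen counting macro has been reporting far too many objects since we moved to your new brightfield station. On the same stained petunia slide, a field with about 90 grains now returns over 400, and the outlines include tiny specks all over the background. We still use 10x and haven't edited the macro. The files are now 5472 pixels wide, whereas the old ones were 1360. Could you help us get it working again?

Most likely, your macro's minimum particle size is in pixels and is now far too small. The new images are about four times wider, so if they cover the same field, every object has about 16 times the pixel area. Specks that used to fall below the cutoff now count as grains.

Save a copy of the macro and make these changes:

- Multiply both size limits in Analyze Particles by 16, so that 50-500 would become 800-8000, for example.
- Multiply any pixel distances by four, including blur sigma and the rolling ball radius for background subtraction. If there is no smoothing, add a Gaussian blur with a sigma of about 2 before thresholding.
- Check the factor by measuring a few grain diameters in an old and a new image, since the cameras may cover different fields. Use that ratio for distances and its square for areas.

Then rerun your 90-grain field. A histogram of object areas should show the grains well clear of any debris. Keep the minimum below the smallest shriveled grains, or you will inflate any viability figures.

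If the count is still high, the outlines will tell you why:

- Patches of outlined background mean the threshold doesn't suit the new camera. Fix the exposure and white balance, with the background bright but not saturated, and reset it.
- Specks that stay put when you move the slide are dust in the optics, so let us know and we'll clean them.
- Grains cut into pieces need more smoothing, and Fill Holes before Watershed.

If you need numbers today, shrink copies to 1360 pixels wide using Image > Adjust > Size, with averaging on, and run the original macro. That is also the quickest test of the diagnosis.

For a lasting fix, set the scale with a stage micrometer and give the size limits in µm². Compare five to ten fields with hand counts before pooling old and new results.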